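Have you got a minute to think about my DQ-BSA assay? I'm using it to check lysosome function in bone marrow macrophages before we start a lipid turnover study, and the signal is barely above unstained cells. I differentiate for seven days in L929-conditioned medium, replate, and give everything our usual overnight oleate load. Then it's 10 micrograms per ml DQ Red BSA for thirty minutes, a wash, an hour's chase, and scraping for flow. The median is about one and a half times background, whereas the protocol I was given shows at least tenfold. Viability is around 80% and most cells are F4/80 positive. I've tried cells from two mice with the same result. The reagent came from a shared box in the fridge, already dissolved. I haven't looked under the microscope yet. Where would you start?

I'd start with a fresh vial of DQ-BSA. Once dissolved, it only keeps for a few weeks in the fridge, protected from light, and yours has an unknown history. Your pulse is also fairly short, so try 10 µg/ml for one hour with a two to three hour chase.

The next suspect is the oleate. Its BSA carrier can compete for uptake if it's still around, and lipid loading can itself impair lysosomes. Since everything gets oleate, you can't currently see that effect. Wash it out before the pulse.

One plate should settle it: compare old and fresh reagent on untreated, BSA-only and oleate-loaded cells, with matching unstained wells because macrophages are autofluorescent. Add a well with 100 nM bafilomycin, starting an hour before the pulse, to define your floor.

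Look under the microscope before scraping. Bright puncta with weak flow signal point to detection or harvesting. DQ Red wants a 561 nm laser and roughly a 610/20 filter, and is poorly excited at 488. Lift gently with cold PBS containing 5 mM EDTA, and gate on live singlets.

If cells stay dim with fresh reagent, try fluorescent dextran or ordinary labelled BSA. Low signal means poor uptake, while normal uptake points to acidification or proteolysis, which LysoTracker and Magic Red cathepsin B can help separate.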